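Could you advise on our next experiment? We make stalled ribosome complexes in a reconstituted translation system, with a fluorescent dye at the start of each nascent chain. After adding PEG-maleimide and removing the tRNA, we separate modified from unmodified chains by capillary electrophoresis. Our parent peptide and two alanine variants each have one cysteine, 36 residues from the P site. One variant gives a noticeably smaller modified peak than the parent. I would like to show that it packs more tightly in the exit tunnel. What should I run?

That variant could actually be more extended. Position 36 may already be outside the tunnel, where labelling levels off at a construct-specific value that can be lower for extended chains, whatever the detector.

For all three peptides, place single cysteines 20, 25, 30, 35, 40 and 45 residues from the P site, going further if either the floor or the plateau is missing. Calculate modified peak area over modified plus unmodified area, then divide by that peptide's own outer plateau. Report the interval where this ratio crosses one half. Call your variant more compact only if its crossing lies farther out than the parent's.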